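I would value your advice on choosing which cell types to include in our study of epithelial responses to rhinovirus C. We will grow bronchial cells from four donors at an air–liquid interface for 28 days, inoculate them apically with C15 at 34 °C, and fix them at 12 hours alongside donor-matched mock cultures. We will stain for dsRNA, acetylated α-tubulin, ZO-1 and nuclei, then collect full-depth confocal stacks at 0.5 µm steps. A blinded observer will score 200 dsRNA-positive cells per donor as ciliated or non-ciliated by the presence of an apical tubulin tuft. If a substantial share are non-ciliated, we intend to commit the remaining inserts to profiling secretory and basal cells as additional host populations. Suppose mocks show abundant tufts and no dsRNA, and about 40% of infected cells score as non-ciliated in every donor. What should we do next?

Clean mocks argue against nonspecific dsRNA staining, and their abundant tufts show that the cultures differentiated and the tubulin stain works. With 200 cells per donor, sampling error is only about seven percentage points either way, so 40% in all four is no accident. Full-depth stacks at 0.5 µm will not miss cilia several micrometres long, and ZO-1 helps assign each tuft to its cell. I would believe that these infected cells lack tufts.

Did they lack them when the virus entered? Rhinovirus C uses CDHR3, which is concentrated in the ciliated lineage, so widespread entry into secretory or basal cells would be surprising. Basal cells are also largely shielded from an apical inoculum by intact junctions. Meanwhile, a rhinovirus replication cycle takes roughly six to eight hours, during which viral proteases shut down host translation and disrupt the cytoskeleton. An injured cell can shed or withdraw its cilia in minutes to hours, whereas rebuilding them takes days. By 12 hours, the infection has had time to remove the very feature you use to identify its host, though findings on whether it does so are mixed across labs.

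If two in five infected ciliated cells lost their tufts, you would get exactly your result with no additional host population. It would repeat across donors, blinding would not prevent it, and the mocks would look normal. Even overall ciliation might barely change, because if 5% of cells were infected, only 2% would have lost a tuft. Immature ciliated cells that have yet to grow one could add to the count. You would then spend your remaining inserts profiling bystanders as though they were hosts.

I think cells of the ciliated lineage are the likelier explanation for most of that 40%, although these images cannot settle it. Hold the remaining inserts for now, and stain one infected and mock pair per donor for dsRNA, a basal body marker, SCGB1A1 with MUC5AC, and KRT5. Clustered basal bodies should outlast the cilia. Commit to secretory or basal profiling only if infected cells positively carry those identities.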